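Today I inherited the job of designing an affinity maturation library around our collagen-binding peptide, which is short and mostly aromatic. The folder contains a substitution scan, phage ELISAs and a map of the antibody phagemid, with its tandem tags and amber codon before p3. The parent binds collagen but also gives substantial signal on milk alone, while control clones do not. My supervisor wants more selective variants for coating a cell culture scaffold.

I should move the parent onto a three-alanine spacer and retest it before ordering any library. Its background could come from the aromatic peptide and tagged linker in combination, something our control clones never carry. If so, I could waste the library changing useful residues to fix a problem the scaffold would never have.

I will take out the tags and amber codon by inverse PCR, then dilute both formats from equal virion concentrations across collagen and milk wells, alongside their peptide-free versions. If collagen binding holds and milk binding drops, the library goes into the short vector. If milk binding stays, I need to investigate blocker and plastic. I will add spacer length only if collagen binding goes. The idea rests on a single peptide, so my own plate matters.

After that, I can fix essential positions, randomize tolerant ones, and hold the first residue constant to limit cleavage bias. I will run two independent single-round selections, deep-sequence them and the input, and rank whole peptides by eluate frequency divided by input frequency. Reproducible hits get an ELISA, then testing as synthetic peptides on the scaffold beside the parent, since rankings can reverse.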